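Dear colleague,

On a DNA footprinting gel, there ought to be a blank space wherever aminoallyl-dU stands in for thymine. There is a band instead. Reactions aimed at guanine and adenine cut this residue too, for reasons unknown, and its band can be taken for an exposed guanine.

Something comparable troubles people who study oxygenases. The surplus iron in their assays can leave them with an isomer of the peroxide ring that the enzyme really made, probably by splitting its oxygen–oxygen bond. They may then credit the enzyme with the wrong reaction. Either way, the method's own work gets attributed to the sample. Keep that in mind as we turn to your project.

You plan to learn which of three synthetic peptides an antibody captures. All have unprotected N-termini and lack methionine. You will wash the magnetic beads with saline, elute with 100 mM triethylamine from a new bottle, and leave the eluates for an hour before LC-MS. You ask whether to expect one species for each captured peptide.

You are counting on the eluent to release molecules without touching them. Wherever a reagent has an unlisted activity, the original form dwindles and its relatives multiply. Your eluent stands where the iron did, and your N-termini where the unusual DNA residue did. You could underestimate capture, or decide that the antibody had enriched a rare variant.

Here we do know the chemistry. Triethylamine can contain acetaldehyde even when newly opened or distilled, and it condenses with N-termini to add 26.016 Da. The trimethyl and tripropyl bases give 12 and 40. At your concentration the yield is uncertain and may be small, but allow for a second species from each peptide.

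Put 8 mM n-propylamine into the eluent, and let it stand for 20 minutes at room temperature before use. Then, without beads, compare the peptides in treated eluent, untreated eluent and water. Any reagent adduct should be confined to the untreated eluent.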